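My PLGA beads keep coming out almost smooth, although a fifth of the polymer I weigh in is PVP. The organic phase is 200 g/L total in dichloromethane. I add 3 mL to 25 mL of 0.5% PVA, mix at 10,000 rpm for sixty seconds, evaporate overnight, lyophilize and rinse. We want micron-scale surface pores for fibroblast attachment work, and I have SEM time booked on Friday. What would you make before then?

Cut the organic phase to 0.5 mL per 25 mL bath, following the rule oil volume = 0.02 × water volume. You are now at 12%, and an 80/20 blend loses most of its pores from about 3% upward, possibly because slowly setting droplets leak their PVP.

Resist cutting all the way to a level the water can fully dissolve. Dichloromethane saturates at around 1–1.5%, whereas micron-scale pores form slightly higher, at 2–2.5%. Dropping to 0.25 mL would probably swap smooth beads for ones with submicron pits.

For Friday, set up four 25 mL baths and add 375, 500, 625 and 750 µL of the same stock. Process them identically, verify by FTIR that rinsing has removed the PVP, and measure several beads from each. I expect the middle two to be best, but support for that optimum comes from just one formulation, so let your images decide.

Each bath will yield much less material than you are used to. Make up the amount by pooling repeat batches at the winning ratio.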